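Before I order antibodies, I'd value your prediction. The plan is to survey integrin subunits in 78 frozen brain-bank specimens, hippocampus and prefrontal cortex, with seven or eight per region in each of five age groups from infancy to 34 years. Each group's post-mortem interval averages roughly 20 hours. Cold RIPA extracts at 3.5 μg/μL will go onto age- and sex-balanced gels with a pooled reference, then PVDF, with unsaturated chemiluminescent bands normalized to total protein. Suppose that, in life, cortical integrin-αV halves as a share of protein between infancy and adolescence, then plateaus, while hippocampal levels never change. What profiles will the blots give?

The 20-hour post-mortem interval is the first thing I notice, because proteolysis can weaken a full-length band. If your older specimens were more degraded, that alone could make αV look like an infant protein. For that to happen, though, preservation would have to worsen with age, and enough to rival a twofold change. Your groups have about the same average interval, and the oldest donors are only 34, so there is little reason to expect that. Any loss during those hours should be broadly shared, adding scatter among specimens while leaving the ratios between groups about the same. I don't expect it to alter the profiles.

The measurement should follow the biology, too. RIPA extracts integrins well, unsaturated bands can resolve a twofold difference, and normalizing to total protein measures αV as a share of protein, which is how you framed the change. Balanced gels and the pooled reference keep differences in transfer and exposure from lining up with age.

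So in prefrontal cortex, I'd expect the αV band, at roughly 125 to 140 kDa on a reducing gel, to be strongest in infants. If you set their mean to 1, it should fall through childhood to about 0.5 by adolescence and stay there in adults, whose bands will be weaker but still present. In hippocampus, all five groups should sit near 1 relative to their own infant mean, with no consistent trend.

Individual specimens will vary. If that variation is roughly 25 to 30%, seven or eight per group gives a standard error of about 10% on each mean. Neighbouring ages may overlap, but the cortical difference between infants and the older groups should be clear. You should see a cortical halving followed by a plateau, alongside a flat hippocampal profile, so go ahead and order the antibodies.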